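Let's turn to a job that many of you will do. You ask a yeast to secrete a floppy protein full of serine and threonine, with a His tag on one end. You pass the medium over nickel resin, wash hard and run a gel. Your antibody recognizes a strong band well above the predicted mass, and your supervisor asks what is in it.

That band comes from a cell that both trims proteins and decorates them. Proteases shorten the chain, while O-linked sugars slow it, sometimes so much that a fragment looks bigger than the whole protein should. And the nickel? Pieces that have lost their tag can stick even in guanidine, probably by histidines of their own. So find the band's first residues by Edman degradation, and blot versions tagged at either end. Tell your supervisor it is complete only when you have evidence for both ends.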